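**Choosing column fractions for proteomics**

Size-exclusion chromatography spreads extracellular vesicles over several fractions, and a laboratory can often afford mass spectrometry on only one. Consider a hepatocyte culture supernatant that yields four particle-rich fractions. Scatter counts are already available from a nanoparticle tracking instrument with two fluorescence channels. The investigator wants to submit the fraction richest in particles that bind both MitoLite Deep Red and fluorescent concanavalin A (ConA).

The natural first move is to stain every fraction with a mixture of both dyes. Although their targets differ, co-incubation with ConA can nearly erase MitoLite detection, leaving the choice to a few stray double positives.

Instead, incubate with MitoLite alone in the dark, then add ConA without washing. An hour per stage is reasonable, though the best timing is unknown. For each channel, divide fluorescent counts by scatter counts and compare with a matched single stain. Where losses exceed replicate variation, lengthen the first stage or reduce ConA before ranking the fractions.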